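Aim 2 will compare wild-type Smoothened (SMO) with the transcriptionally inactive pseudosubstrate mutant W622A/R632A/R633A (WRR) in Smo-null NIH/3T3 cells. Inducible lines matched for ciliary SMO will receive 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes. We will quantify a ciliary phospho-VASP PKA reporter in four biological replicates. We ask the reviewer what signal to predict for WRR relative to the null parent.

Most reviewers would ask whether the mutant reaches the cilium, but your matched lines dispose of that. My concern is that the only phenotype offered as a basis for prediction belongs to a different assay. Losing a pathway's output does not require losing every activity along the way, so such forecasts can invent a defect.

With Gli1 as the lost output and reporter suppression as the activity in question, the natural forecast is a null-like signal. That could overshoot by the entire difference between null and wild-type cells, and you might then dismiss a valid experiment as failed.

Please predict low phospho-VASP and no Gli1 induction, as two separate statements. WRR can show exactly this combination, and why is unknown. The evidence is limited and other laboratories' results are mixed, so present it as an expectation to be tested.

Add Gli1 mRNA measurements to every replicate. Also add A635S, which is designed to make the pseudosubstrate a substrate and does weaken suppression, without promising that it will equal the null. If WRR's readouts disagree, report both, and do not describe its low signal as evidence of normal PKA binding.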